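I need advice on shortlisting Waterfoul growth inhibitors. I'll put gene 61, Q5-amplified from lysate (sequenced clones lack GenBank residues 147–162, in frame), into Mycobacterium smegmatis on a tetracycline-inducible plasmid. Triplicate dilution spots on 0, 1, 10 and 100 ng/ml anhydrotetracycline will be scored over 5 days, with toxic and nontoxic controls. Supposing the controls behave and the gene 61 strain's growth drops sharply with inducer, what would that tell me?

A sharp, inducer-dependent drop across the triplicates, with well-behaved controls, would mean that expressing your gene 61 construct inhibits M. smegmatis growth.

The thing to weigh is the missing 16 residues, since you are testing a slightly different protein from the GenBank entry. To make this a false lead, the deletion would have to create toxicity that the full-length protein lacks, for example by removing a restraining segment or causing harmful misfolding. That is possible, but an in-frame deletion leaves the rest of the protein's sequence intact and is more likely to preserve or weaken an activity than to create one. It would therefore cast much more doubt on a negative result than on your positive one. Its presence across your clones also suggests that it may already be in the lysate, and if cloning instead selected it because the full-length gene was poorly tolerated, that would point towards toxicity too.

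For a shortlist, the reading holds. Include gene 61 as a growth inhibitor when overexpressed, and record the tested allele as Δ147–162 relative to GenBank. Rank it by the lowest inducer concentration that impairs growth and by how many dilutions it loses against its uninduced plate and the nontoxic control. The spots will not distinguish killing from arrest or identify a target, but they give you good reason to take this gene forward.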